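When you attach a maleimide dye to an engineered surface cysteine, TCEP treatment can leave that cysteine locked in a disulfide dimer. The T70C variant of human cytochrome b5 is mainly such a dimer, and it survives TCEP treatment, whereas 10 mM DTT reduces it. Why TCEP fails is unknown, though the treatment conditions could be responsible rather than the dimer itself.

The failure is easy to miss because maleimide dyes also attach covalently to amino groups. With a tenfold dye excess overnight at pH 7.4 and room temperature, even the cysteine-free protein picks up dye on most of its lysine positions and its amino terminus. That probe still gives a binding signal, which unlabeled protein reverses. Neither fluorescent protein nor a working assay therefore shows that the dye is where you intended, and any conclusion that depends on its position is at risk. Be alert to a band at twice the monomer mass on a nonreducing gel, especially a fluorescent one.

Reduce the protein with 10 mM DTT before labeling, rather than assuming that TCEP has worked. Thirty minutes at room temperature is a workable treatment. Desalt thoroughly, because DTT consumes maleimide, and label immediately. A fivefold molar excess of dye for two hours at room temperature gives nearly complete labeling, confined to the cysteine in this variant. The freed thiol and shorter incubation likely explain that selectivity, though the smaller dye excess could also matter. If incorporation is poor, recheck reduction and DTT removal instead of adding dye or time.

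Run an untreated aliquot and a reduced, desalted one on a nonreducing gel to confirm that essentially all the protein you label is monomer. Label a cysteine-free control in parallel and check that it stays nearly unlabeled. Then locate the dye by tryptic digestion and tandem mass spectrometry, allowing adducts on cysteine, lysine and the amino terminus (+698.099 and +716.110 Da for Alexa Fluor 488 C5 maleimide), since one dye per protein does not establish the site.

Dimerization depends on where the cysteine sits: the K24C variant is also largely dimeric and is reduced by 10 mM DTT, while several other positions do not dimerize heavily. The TCEP failure and the single labeling site are established for T70C, and other variants, soluble fragments and other proteins may or may not behave alike. For those, start with 10 mM DTT and the short labeling reaction, and run the same checks on each construct. Use TCEP only where the gel shows that it works, and call a probe site-specific only once mapping puts the dye on the cysteine alone.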